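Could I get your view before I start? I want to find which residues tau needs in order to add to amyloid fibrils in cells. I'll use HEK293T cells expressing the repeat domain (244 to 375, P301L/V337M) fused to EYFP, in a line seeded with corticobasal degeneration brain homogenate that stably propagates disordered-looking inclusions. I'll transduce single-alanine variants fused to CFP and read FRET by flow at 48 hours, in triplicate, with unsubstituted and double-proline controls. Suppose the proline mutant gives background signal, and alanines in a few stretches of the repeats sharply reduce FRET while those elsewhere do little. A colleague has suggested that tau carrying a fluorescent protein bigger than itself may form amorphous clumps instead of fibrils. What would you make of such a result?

The colleague's concern has a physical basis. EYFP is about 27 kDa, against roughly 14 kDa for the repeat domain, and its barrel is much wider than the 4.8 Å spacing between layers of an amyloid. A tag held tightly against the core could hinder stacking. Flexible linkers and disordered ends, however, allow tags to spread around a fibril. The disordered appearance of the inclusions says little, because a tangle of fibrils looks shapeless by light microscopy.

For amorphous clumping to explain the result, it would have to account for most of the FRET. Such clumping relies on many interchangeable contacts, so it should tolerate single alanines or respond weakly to overall hydrophobicity. Here, single changes in a few stretches sharply reduce incorporation, and prolines that interrupt β-strands abolish it. That is the behaviour expected of ordered, side-chain-specific packing. Induction by a seed and stable inheritance through cell division also point to templated growth, so clumping is unlikely to dominate.

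Another possibility is that some variants give low FRET simply because they are poorly expressed. Single alanines in a disordered protein seldom change its abundance enough for that, and comparing cells at matched CFP intensity deals with it using the data already collected.

The result would therefore be best read as a map of the residues tau needs to add to the amyloid propagated in this line. The sensitive stretches probably form the ordered core or its packing interfaces, while tolerant positions are probably outside the core, facing solvent or adequately replaced by alanine. Native alanines remain untested. The map applies to this tagged, mutant fragment seeded from corticobasal degeneration, and identity with the patient's fold would be a separate claim needing structural comparison. The experiment can go ahead as planned.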